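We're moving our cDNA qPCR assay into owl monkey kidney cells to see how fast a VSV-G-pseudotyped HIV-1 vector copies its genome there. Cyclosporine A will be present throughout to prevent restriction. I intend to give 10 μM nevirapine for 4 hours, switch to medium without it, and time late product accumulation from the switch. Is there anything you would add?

Add a recovery test. In 293T cells, synthesis remains suppressed after that switch. In your cells, infectivity in cyclosporine washout assays recovers incompletely after the same pulse, but that is too indirect to prove a lingering block.

Compare one switch with several washes, assaying late cDNA 0, 2 and 4 hours later beside cultures with no nevirapine and constant nevirapine. Watch when accumulation begins, because decay may cut the total. Start your clock only from a removal that gives prompt accumulation. Failing that, try a shorter exposure and recheck.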